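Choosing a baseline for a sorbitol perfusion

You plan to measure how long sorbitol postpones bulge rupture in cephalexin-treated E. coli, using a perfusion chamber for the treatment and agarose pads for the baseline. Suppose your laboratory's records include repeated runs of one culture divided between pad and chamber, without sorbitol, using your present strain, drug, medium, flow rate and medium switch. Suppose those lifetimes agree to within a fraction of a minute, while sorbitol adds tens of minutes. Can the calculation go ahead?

Yes, the pad baseline is adequate here.

Pads mislead when a device changes bulge lifetimes by itself and that change is attributed to the treatment. In MG1655 in LB with 50 μg/mL cephalexin at 37°C, perfusion gives longer average lifetimes than pads even without a protective agent, probably because flow detaches some bulges that then survive without growing. For that reason, a perfused treatment ordinarily needs a flow-only control with the same antibiotic and handling.

What settles your case is the set of divided-culture runs. They compare pad and chamber without the treatment, they have been repeated, and they match the conditions you will use, including the switch. The chamber's contribution has therefore been measured, and it is negligible beside a delay of tens of minutes. Correcting for it would not change your conclusion.

Proceed as follows.

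1. Grow the culture as in those runs, and keep the established medium, cephalexin concentration, flow rate and switching procedure.

2. Place part of the culture on a pad with cephalexin and no sorbitol. Load the rest into the chamber, and switch to medium containing both cephalexin and sorbitol at the usual time.

3. Time each bulge from its appearance to its rupture, applying the same criteria to both recordings. Film the chamber for long enough to capture the late ruptures, because protected cells still burst eventually.

4. Subtract the mean pad lifetime from the mean lifetime in sorbitol. Repeat with independent cultures, and give the average delay with its uncertainty.

5. State in your methods how closely pad and chamber agree without sorbitol, so that readers can see why the baseline is valid.

That agreement applies to the setup in which it was measured, so a new strain, drug, medium or flow procedure would call for a matched flow-only control. For the present experiment, use the pads and report the delay as the effect of sorbitol.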